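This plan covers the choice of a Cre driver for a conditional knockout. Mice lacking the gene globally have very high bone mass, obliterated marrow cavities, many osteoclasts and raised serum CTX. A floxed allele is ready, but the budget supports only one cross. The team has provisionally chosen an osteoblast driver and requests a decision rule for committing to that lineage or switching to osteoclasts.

Breeding will wait until osteoclasts from the global knockout have been tested directly. Raised CTX is compatible with nearly inactive osteoclasts, so relying on it could send our only cross into the wrong lineage. Normalizing to TRAcP 5b is unsafe because the deletion might reduce its secretion too.

We will collect spleens before three weeks of age from about six mutants and six wild-type littermates. One million splenocytes per well will be cultured on bone slices in 24-well plates with 25 ng/ml M-CSF and 50 ng/ml RANKL. Pit area and medium CTX will be expressed per multinucleated TRAP-positive cell, counted in companion wells. The confidence interval of the mutant/wild-type ratio will be judged against a margin fixed in advance from wild-type variation.

- If osteoclasts form and the interval is below the margin, we will choose the osteoclast driver.
- If it is above, we will choose the osteoblast driver only if calcein labeling shows faster formation.
- If it overlaps the margin, we will add mice.

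Poor osteoclast formation will prompt a differentiation study instead.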